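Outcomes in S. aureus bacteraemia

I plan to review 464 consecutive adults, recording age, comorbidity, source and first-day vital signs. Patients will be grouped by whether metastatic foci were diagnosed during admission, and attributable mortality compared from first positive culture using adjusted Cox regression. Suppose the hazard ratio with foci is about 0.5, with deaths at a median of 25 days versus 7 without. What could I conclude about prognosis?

Let's suppose we report that metastatic foci predict better survival, and that turns out to be wrong. Our patients were consecutive, our covariates were complete and the model converged. Where could we have slipped?

Working backwards, we started everyone's clock at the first positive culture, but assigned groups using information that arrived later. Finding endocarditis, vertebral osteomyelitis or a deep abscess takes echocardiography, MRI or CT, often days to a couple of weeks into the admission. A patient diagnosed on day 10 is guaranteed to have survived ten days, and we credit that time to the foci group. A patient who dies of shock on day 3 with undiscovered abscesses counts as having no foci. Adjusting for age, source and first-day vital signs cannot repair either error.

Is that enough to halve a hazard? Half the deaths without foci occur by day 7, squarely within the diagnostic window. As a rough illustration, let's give everyone 25% mortality, with two fifths of deaths preceding the work-up, and find foci in 30% of those who reach it. Mortality is then about 17% with foci and 28% without, although foci do nothing. That is already close to our result, and it also pushes deaths with foci later. Longer treatment and source control might help diagnosed patients, but we don't need them to explain these figures.

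So we cannot conclude that foci carry a better prognosis or a slower course. The hazard ratio and the 25 versus 7 days most likely reflect who lived long enough to be diagnosed. We should retrieve diagnosis dates, enter foci as a time-varying covariate, and add landmark analyses at days 7 and 14, using only the foci known by then. We would expect the ratio to move towards or above 1. Even that describes diagnosed foci, because those who died before imaging remain of unknown status.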